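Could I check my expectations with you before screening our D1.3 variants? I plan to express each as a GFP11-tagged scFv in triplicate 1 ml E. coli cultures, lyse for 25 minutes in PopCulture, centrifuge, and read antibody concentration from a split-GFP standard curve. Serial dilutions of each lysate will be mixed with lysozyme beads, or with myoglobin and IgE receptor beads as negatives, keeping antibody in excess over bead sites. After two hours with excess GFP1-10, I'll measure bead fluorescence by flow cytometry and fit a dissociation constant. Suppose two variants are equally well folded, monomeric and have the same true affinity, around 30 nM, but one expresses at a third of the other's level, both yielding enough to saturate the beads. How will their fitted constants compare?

Follow one scFv out of its cell. It spends 25 minutes in detergent, stays in the supernatant, and is diluted towards the tens of nanomolar range that determines the fit. Its experience differs between your variants in one way: at matched antibody concentration, the poorer expresser is surrounded by three times as much lysate and PopCulture.

That could matter if the extract interfered with binding or fluorescence. However, PopCulture is mild, folded scFvs generally tolerate it, and both lysates must be well above 30 nM to saturate the beads, so the informative points are substantially diluted. E. coli does make a lysozyme inhibitor, Ivy, but it binds the active site, away from the D1.3 epitope. Extract effects would need to change occupancy appreciably in those diluted samples, which seems unlikely. Just don't add hen lysozyme to help lysis, since it would be a soluble competitor.

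Next, our molecule meets GFP1-10 and the beads. Binding at this affinity should settle within minutes, whereas complementation and chromophore maturation may be unfinished at two hours. Could the scarcer variant be undercounted? With GFP1-10 in excess, each tag has about the same chance of lighting up regardless of how many others are present. Standards read at the same time correct the concentration estimate, and incomplete labelling on the beads lowers the plateau without moving the midpoint. The beads remove little antibody from solution, and any dissociation on the way through the cytometer should be similar for both variants.

I would expect the same fitted constant for both, around 30 nM, within ordinary assay scatter. The poorer expresser needs threefold less dilution to reach half saturation, so its curve shifts when plotted against dilution, but the two should overlay when plotted against your measured antibody concentrations.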